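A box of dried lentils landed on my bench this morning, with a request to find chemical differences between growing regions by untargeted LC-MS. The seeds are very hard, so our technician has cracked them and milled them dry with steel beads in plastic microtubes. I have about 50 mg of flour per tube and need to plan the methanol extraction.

Pipetting methanol onto the flour where it sits would save material, but it would also soak bead-scratched plastic and pull out contaminants. Lost flour is something I can account for, whereas a suppressed lentil signal is gone even after blank filtering.

So I will tare clean tubes, tap in only the loose dry flour, record its mass, and add solvent last. Each peak area gets divided by that mass. I am assuming that seeds behave like milled hair, so I will compare total signal in milled-tube blanks and transfer blanks.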